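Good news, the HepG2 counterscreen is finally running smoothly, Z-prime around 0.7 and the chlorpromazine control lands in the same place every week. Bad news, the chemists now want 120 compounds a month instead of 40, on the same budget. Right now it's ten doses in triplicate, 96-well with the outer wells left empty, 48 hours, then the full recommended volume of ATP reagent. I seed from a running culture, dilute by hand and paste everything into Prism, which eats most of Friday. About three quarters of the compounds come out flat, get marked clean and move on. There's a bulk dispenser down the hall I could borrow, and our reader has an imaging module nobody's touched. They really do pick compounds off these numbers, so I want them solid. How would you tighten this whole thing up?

I'd split it into two tiers, since most of your wells currently go on flat curves.

1. Screen everything at your top concentration and one threefold lower, in triplicate. Advance anything losing over 20 to 25% of signal at either, and flag precipitation, which can make compounds look clean.
2. Run the roughly 30 actives at ten doses in duplicate. That totals 1,320 compound wells a month against today's 1,200. Keep vehicle and chlorpromazine on every plate.
3. Halve the ATP reagent, removing medium first to keep the recommended ratio. Confirm side by side that Z-prime and chlorpromazine potency hold.
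4. Borrow the dispenser for seeding and reagent, make dilutions with a multichannel, and freeze a large single-passage bank to limit drift.
5. Fix the plate map and use a Prism template or script for import, normalisation, QC and fitting. That should recover most of Friday.

Before switching, apply the two-dose rule to your existing curves to see what it would have missed. Afterwards, run full curves on a few negatives monthly, and on a separate day for anything the chemists want to advance.

On those repeats, count Hoechst-stained nuclei on the imager before adding ATP reagent. Fewer cells with more ATP each can give a flat curve, even with good Z-prime and chlorpromazine results. Your compounds may not do this, so ATP alone is fine for a series once the readouts agree. If only the counts fall, report both and treat the compound as active.

If they need curves on everything, 384-well is the better route, provided you can get reliable compound transfer.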